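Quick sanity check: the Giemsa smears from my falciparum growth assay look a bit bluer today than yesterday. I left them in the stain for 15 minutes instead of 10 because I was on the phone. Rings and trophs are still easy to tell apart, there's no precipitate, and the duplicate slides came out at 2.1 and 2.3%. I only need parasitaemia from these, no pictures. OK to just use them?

Yes, use them. Five extra minutes in Giemsa explains the bluer colour and won't affect your parasitaemia when the stages are clear and there's no precipitate to mistake for rings. Your duplicates of 2.1 and 2.3% agree well within normal counting error, so record 2.2%, note the 15 minute stain and carry on.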